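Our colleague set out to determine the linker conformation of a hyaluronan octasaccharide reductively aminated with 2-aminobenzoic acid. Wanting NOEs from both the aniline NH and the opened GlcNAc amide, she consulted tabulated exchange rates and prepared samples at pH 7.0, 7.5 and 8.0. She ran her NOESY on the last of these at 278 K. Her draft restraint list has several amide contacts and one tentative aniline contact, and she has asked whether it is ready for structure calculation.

The search stopped too soon. Tabulated rates suggest that the amide vanishes above pH 9, yet this amide can remain useful there, while the aniline NH probably needs the extra base to slow its exchange. She should cover pH 6 to about 10 with 1D spectra at 278 K, using small increments beyond 8.5. Around 9.4 is the likeliest optimum, although that figure derives from a single shorter sugar. She should repeat the NOESY where the weaker NH is clearest, then check that proton and carbon shifts agree with those at pH 6 before claiming a neutral conformation.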